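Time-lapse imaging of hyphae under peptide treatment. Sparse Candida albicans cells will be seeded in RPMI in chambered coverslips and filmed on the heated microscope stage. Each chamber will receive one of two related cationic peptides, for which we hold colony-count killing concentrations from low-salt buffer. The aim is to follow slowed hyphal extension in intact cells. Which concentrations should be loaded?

1. Titrate each peptide in the chambers, matching seeding density and filming time, because relatives can need different corrections. In dilute RPMI cultures, one cecropin D derivative inhibits growth at its buffer killing concentration, while another needs about 30 times its own. Other pairs need checking.
2. Extend twofold dilutions below and above the buffer value, since only going upwards can overshoot.
3. Measure hyphal length against an untreated chamber, and add Sytox Orange to reveal permeabilisation.
4. Film at each peptide's own dose that shortens hyphae while leaving most cells unstained.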